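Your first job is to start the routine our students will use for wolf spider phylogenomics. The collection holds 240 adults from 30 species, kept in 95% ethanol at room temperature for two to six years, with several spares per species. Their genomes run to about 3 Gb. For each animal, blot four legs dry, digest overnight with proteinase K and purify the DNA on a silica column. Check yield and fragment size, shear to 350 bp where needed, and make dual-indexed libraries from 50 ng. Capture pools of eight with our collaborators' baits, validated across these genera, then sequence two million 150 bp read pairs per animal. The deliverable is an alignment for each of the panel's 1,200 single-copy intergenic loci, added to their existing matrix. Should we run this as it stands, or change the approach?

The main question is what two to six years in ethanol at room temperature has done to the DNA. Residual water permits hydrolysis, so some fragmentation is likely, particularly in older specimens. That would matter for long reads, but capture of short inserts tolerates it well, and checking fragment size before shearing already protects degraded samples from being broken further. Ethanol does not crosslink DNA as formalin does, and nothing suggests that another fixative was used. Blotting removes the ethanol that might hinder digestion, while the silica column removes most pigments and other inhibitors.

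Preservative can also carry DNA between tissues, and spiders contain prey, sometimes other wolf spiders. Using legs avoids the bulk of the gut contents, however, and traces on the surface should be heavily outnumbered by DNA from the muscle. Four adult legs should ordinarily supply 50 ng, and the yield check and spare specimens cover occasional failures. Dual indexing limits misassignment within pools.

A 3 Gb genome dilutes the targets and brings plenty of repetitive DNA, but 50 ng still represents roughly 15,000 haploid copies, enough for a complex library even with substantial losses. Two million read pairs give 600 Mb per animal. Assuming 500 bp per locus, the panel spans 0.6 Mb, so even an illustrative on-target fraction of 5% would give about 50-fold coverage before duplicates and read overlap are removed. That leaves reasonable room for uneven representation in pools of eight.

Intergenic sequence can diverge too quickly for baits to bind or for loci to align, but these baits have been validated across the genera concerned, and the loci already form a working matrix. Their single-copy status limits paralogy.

What would have to be different for a change of approach to pay? If the students needed thousands of coding genes, or had no baits for these genera, sequencing RNA would deserve a trial as a way around the large genome. Here they have a validated panel, and every required locus is intergenic. Messenger RNA would not supply those sequences whether it came from a stored spider or a living one, so grinding up spares or collecting new animals for it would add nothing to the requested alignments.

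Keeping the collaborators' panel also means that the new sequences cover the same regions as the old ones. More fragmented specimens may give shorter flanks around each bait, but that leaves missing data at the ends of an alignment while the targeted core stays comparable. Taking only four legs preserves the body as a voucher, along with tissue for a repeat extraction.

Run the routine as it stands, with 50 ng libraries, captures of eight and two million read pairs per animal. Confidence is high that it will deliver the alignments, with the occasional missing loci normal for target capture.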